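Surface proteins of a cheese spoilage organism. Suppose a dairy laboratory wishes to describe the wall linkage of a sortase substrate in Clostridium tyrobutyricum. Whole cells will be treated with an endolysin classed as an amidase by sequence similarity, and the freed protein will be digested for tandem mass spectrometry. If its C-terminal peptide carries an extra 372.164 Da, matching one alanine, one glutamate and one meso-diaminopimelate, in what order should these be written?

The value 372.164 Da fits both an untrimmed tripeptide and a tetrapeptide missing its first alanine. The latter dominates on a protein released from intact C. difficile by CD27L's catalytic domain, also a presumed amidase. Other species need checking, so search trimmed, untrimmed and sugar-bearing stems, and examine fragments that the protein cannot account for.

Write Glu first and Ala last when Glu is lost (129.043 Da) with Ala retained and an 89.05 Da loss accompanies it. Write L-Ala first only when Ala (71.037 Da) or Ala plus Glu (200.080 Da) leaves instead. Without concordant fragments, leave the order unassigned.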